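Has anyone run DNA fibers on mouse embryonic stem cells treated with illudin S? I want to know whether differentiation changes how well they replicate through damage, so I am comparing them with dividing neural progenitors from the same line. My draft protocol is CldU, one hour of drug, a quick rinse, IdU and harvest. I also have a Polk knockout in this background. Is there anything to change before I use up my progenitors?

A quick run could tell you that both cell types tolerate the damage well when neither has yet felt its full effect. Illudin S goes on affecting replication more strongly for hours after you rinse it away, probably because it must be activated before adducts form.

Put a wait before the IdU. Give 25 µM CldU for 30 minutes, wash, and treat for one hour, starting at 50 ng/ml. Wash, allow about three hours with no drug or analog, and finish with 250 µM IdU for 30 minutes. Harvest after a cold PBS wash.

Do not shorten the wait to rescue two-color fibers. Score the colors as separate populations and report median IdU divided by median CldU, checking that equally timed vehicle samples stay near one.

Support for three hours is limited and comes from human fibroblasts. Differentiation could also alter activation, so test zero, one and three hours in both cell states, looking for the shortest gap that clearly resolves your knockout from wild type. Waiting six hours or more risks mixing fork collapse with slowing.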